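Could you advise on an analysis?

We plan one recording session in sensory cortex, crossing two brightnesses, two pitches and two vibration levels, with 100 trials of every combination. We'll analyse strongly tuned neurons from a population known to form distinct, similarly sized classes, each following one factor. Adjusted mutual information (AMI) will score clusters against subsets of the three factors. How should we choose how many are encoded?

Noisy averages are the usual fear, but strong tuning and 100 repeats should take care of that.

You are inferring individuals from groups, which gives too few whenever neighbours coalesce. In pooled recordings of value signals, the AMI peak tends to undercount, probably because correlated variables sit close together and differences between sessions bridge the gaps.

Neither ingredient exists here. Your balanced, fully crossed factors are uncorrelated, so their axes are at right angles, and a single session has no between-session variation.

Centre and normalise the responses, add mirror images, and run spherical k-means across cluster counts. Then report the subset with the highest AMI, taking its size as your count.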